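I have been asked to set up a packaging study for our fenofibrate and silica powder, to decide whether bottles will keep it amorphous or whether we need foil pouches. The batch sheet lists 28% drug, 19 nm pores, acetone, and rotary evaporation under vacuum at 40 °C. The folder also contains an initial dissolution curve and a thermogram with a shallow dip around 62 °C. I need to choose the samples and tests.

That dip bothers me. Melting at 60–65 °C suggests fenofibrate crystals confined in pores, while external ones would melt nearer 80 °C. No pouch can keep a powder amorphous if it starts out with crystals.

I suspect the cool evaporation, which tends to leave some crystals and substantially slower release. Presumably the solution saturates before the silica has taken up the drug, and heat would delay that. I could ask for a lower loading, but that makes every dose bulkier. Swapping solvent alone would probably achieve less than heating. Temperature comes first, then, and that means giving up the vacuum, because low pressure keeps a boiling liquid cool whatever the bath says.

Should I just boil the acetone? That can give good early release that fades in storage, which is exactly what I need to avoid. I will use ethyl acetate.

For 10 g, I will dissolve 2.8 g of drug in 125 mL and add 7.2 g of silica. I will leave the system vented, spin at roughly 50 rpm, and let it boil at 77 °C until I see no liquid. Only then does the pump go on, for 30 minutes below 10 mbar. There is no established best temperature for that drying, so I will record mine and get residual solvent measured.

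My baseline needs calorimetry plus diffraction, since a clean thermogram can hide traces. It also needs two hours of non-sink dissolution to show slow release or precipitation. The basis for all this is narrow, just one drug and one silica in small batches, so I will test the inherited powder alongside.

If the new batch looks right, it goes into both packages at 40 °C and 75% humidity, with every test repeated at four and eight weeks. If it recrystallizes in both, I will revisit the loading.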